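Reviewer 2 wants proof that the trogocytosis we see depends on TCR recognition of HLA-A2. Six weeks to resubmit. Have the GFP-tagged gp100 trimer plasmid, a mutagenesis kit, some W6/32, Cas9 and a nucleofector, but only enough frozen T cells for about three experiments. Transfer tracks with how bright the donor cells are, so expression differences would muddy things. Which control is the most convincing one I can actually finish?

Make the same GFP-tagged trimer with an irrelevant, strongly binding A2 peptide, such as HTLV-1 Tax. It tests cognate recognition and costs no T cells to build, whereas a helix mutant might still be recognised by your TCR.

Allow three weeks to swap the peptide, sequence it and sort both donor populations through the same narrow GFP gate. Confirm matching surface staining on each assay day. If possible, sort low and high bins too, because dim gp100 donors outperforming bright irrelevant donors would settle the expression objection.

In each experiment, compare gp100, irrelevant peptide, gp100 plus W6/32 and gp100 plus isotype. Check that W6/32 stains your trimer, then preincubate donors at 20 µg/mL for 30 minutes and leave it in. This adds evidence for class I dependence using identical donors, although blocking may be partial. About 50,000 T cells per well is enough. Break conjugates with cold EDTA buffer and gate tightly on singlets. Run the full comparison each time so that your three thaws give three replicates.

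If you also want a control that keeps the gp100 peptide, build the heavy-chain mutant V152E in parallel. I'd choose it over K66A, which can leave residual recognition and lower surface expression. It may not silence your TCR, so match surface staining and confirm background CD107a and cytokines with your first thaw.

TRAC knockout is the better choice if the reviewer explicitly demands receptor removal or you can't match expression, provided your T cells expand well. Nucleofect activated cells, wait five to seven days, and compare CD3-negative and CD3-positive cells in the same well.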